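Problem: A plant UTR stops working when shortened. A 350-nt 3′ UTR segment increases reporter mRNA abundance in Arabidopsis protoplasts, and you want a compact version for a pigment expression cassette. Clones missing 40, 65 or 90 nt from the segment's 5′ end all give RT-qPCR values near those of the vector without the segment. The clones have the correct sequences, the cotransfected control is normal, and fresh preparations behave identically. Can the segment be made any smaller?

Possible causes: You may have removed required sequence. Alternatively, each clone may carry the remains of a dispensable fold that disrupts the functional part. Adjacent deletions can share this fault, and neither sequencing nor repetition will reveal it.

Remedy: Make larger deletions before giving up on this end. Use structure prediction or probing to locate the domains, then remove the affected one completely. Build several clones starting just downstream of it, staggered by 5–10 nt, and another lacking the following domain too. With no usable structure, delete across the segment in increments of 20–25 nt.

For each clone, compute (clone − vector)/(intact segment − vector), and choose a pass mark from the spread of the controls. Keep the shortest clone that passes consistently, even when longer clones do not. Stop once further deletions, including the next whole domain, all fail.

Cautions: Recovery has little evidence behind it, and junctions or spacing could also explain it. If no deeper clone works, keep the original 5′ end. Compare any shortened version with the intact segment in the pigment cassette, where extra flanking sequence may be needed.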